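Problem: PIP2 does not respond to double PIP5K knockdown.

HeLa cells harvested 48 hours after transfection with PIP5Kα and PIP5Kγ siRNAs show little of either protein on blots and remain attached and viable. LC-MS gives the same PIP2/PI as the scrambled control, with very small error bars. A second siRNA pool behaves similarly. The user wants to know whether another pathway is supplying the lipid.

Action: Inspect the denominator before looking for another pathway. Depleting both kinases can reduce PI without killing cells. If PI and PIP2 each drop by 15%, their ratio stays flat in every replicate and with either pool. How widely this occurs is unknown, so check your own extracts.

Divide each PI peak by its internal standard only. Compare equally seeded knockdown and scrambled wells within each experiment, consulting counts or protein to account for cell number. Trust the ratio only if the confidence interval rules out a PI shift large enough to change your answer.

Failing that, report recovery-corrected PIP2 against an independent input measure, and expect poorer precision. You need roughly 16 × (CV/d)² replicates per group for 80% power, where CV is the control coefficient of variation and d is the fractional change. When both are 0.2, that means 16.

Record an unresolved change as undetermined. Then run a 30-minute pan-PIP5K inhibitor dose series, verify PI again and confirm with a second compound. Investigate compensation only when PIP2 abundance demonstrably holds.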